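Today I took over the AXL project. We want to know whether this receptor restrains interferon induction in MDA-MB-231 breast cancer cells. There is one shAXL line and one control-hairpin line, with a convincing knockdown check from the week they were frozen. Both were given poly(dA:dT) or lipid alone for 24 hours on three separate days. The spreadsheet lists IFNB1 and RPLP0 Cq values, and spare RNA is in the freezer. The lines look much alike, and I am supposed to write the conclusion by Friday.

The only AXL measurement comes from cells that never saw poly(dA:dT). I therefore do not know whether the lines still differed at harvest. A day of this stimulus can undo some or all of an shRNA knockdown, which could leave me comparing two cultures with similar AXL. Checking whether AXL is inducible in the control line would not settle it, because a silenced transcript can return while the control level stays flat.

So my first job is to thaw the RNA and run AXL, IFNB1 and RPLP0 together on all four groups. I will take ΔCq as AXL minus RPLP0 and work out the share of AXL left, R = 2^−(ΔCq_shAXL − ΔCq_control), once for lipid alone and once for DNA. A three-cycle gap would mean that an eighth remains, and no gap would mean no knockdown.

Next I will fit hairpin, stimulus and their interaction to the ΔCq values for AXL and for IFNB1, blocking by day. Scaling the plots to mock controls will show which line moved.

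If stimulated R is close to 1, Friday's conclusion is "inconclusive". I would then vary dose and harvest time, with blots alongside qPCR, to find where AXL stays low and IFNB1 is induced below its ceiling. Above all, I would retest without RNA interference, using an AXL knockout or brief inhibitor treatment. Overexpression gives me the reverse test, since a suppressor should lower IFNB1. I will not mention STING without cGAMP or STING-knockout data, as RIG-I could also be responding.

If AXL protein stays down the whole time, I should think instead about saturation, bypass, redundancy or AXL simply not mattering.

I must not assume the answer. Support for rebound is slim and stops at mRNA, with no proof that it weakens the phenotype. Even if I see it, interferon feedback, impaired silencing and transfection effects would all remain candidates.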